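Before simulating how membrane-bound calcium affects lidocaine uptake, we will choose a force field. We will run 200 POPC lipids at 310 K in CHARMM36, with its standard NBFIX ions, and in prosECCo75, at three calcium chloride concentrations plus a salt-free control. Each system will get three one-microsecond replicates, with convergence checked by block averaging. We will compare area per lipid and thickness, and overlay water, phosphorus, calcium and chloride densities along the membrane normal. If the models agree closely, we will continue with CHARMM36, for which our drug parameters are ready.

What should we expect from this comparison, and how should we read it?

Fairly close agreement would be unsurprising, because both models are built to temper excessive calcium binding. NBFIX does so by adjusting particular pair interactions, while prosECCo75 scales charges. I would tentatively expect some calcium near the phosphates, chloride farther out, and small changes in area and thickness relative to each model's salt-free control.

Slow ion exchange could create an apparent difference, but three microsecond replicates with block averaging should expose serious drift. Different baseline packing is also manageable, since the salt-free systems let you compare calcium-induced changes.

The harder problem is that matching profiles can come from different kinds of binding. A calcium ion that keeps its water shell and sits between headgroups can occupy the same depth as one that has shed water and directly bridges two phosphates. Averaging over the membrane plane, with its rough interface, blurs that distinction, and area and thickness may barely respond at low occupancy. The two corrections could plausibly differ in just this way, since NBFIX specifically weakens close contact with lipid oxygens. For lidocaine this matters, because direct binding occupies oxygens and ties lipids together where the drug enters, whereas hydrated calcium acts mainly through electrostatics. The overlays could therefore pass two models that predict different effects on uptake.

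Run the simulations as planned, but make agreement depend also on calcium coordination in the same trajectories. Calculate calcium radial distributions to phosphate, carbonyl and water oxygens, and use the first minima to count direct contacts, water-separated contacts and lipids per bound ion. If these also agree within replicate scatter, continue with CHARMM36, reading the agreement as consistency rather than proof of accuracy. If they differ substantially, the comparison has not chosen a winner, and the key lidocaine contrast, with and without calcium, should be run in both models.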